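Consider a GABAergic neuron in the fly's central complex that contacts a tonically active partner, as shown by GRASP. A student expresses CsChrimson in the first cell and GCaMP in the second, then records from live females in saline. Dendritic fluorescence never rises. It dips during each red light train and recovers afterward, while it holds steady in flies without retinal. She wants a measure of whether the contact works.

Scoring only increases would wrongly label this pair silent. The right measure follows from how the signal arises.

Fluorescence depends on both indicator abundance and calcium, so dividing by baseline removes the abundance: ΔF/F = (F − F0)/F0, with F0 averaged from 10 s to 0.2 s before onset. Calcium in turn reflects excitation opposed by inhibition. When other neurons inhibit a target strongly enough, a real input can produce no visible change. Such flat traces call for reimaging after 15 minutes in 150-300 µM picrotoxin and 50 µM CGP54626.

Here each train produces a dip, so the effect is already visible. Those drugs would also block the very receptors this GABAergic contact should use. Saline is the correct condition.

Because the indicator lags, integrate the signed trace from onset to 1 s past offset, relative to the last prestimulus second. Because trials share an animal, average within flies. Compare 10-20 flies per group by Mann-Whitney test. An integral reliably below controls supports a functional inhibitory pathway, without proving it direct.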